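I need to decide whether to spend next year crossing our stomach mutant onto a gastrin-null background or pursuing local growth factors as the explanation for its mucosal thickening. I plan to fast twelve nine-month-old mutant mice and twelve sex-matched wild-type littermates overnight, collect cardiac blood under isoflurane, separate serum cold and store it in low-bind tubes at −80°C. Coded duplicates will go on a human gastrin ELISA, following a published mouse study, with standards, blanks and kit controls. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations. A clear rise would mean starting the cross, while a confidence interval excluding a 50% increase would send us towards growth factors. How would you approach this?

A flat result would redirect a year's work here, so we need to know whether this assay could look flat when gastrin is high. Cold handling and low-bind tubes limit peptide loss, and anaesthesia is shared between groups. Fasting removes meal responses, but sustained hypergastrinaemia from poor acid secretion should generally remain visible.

The colour at 450 nm reflects binding by antibodies chosen for human gastrin. Mouse and human gastrin share the amidated C-terminus but differ further along the peptide. A C-terminal antibody may therefore work well, while a kit needing another epitope may largely miss mouse gastrin. Cholecystokinin shares that terminus too, although its low fasting concentration makes it a lesser worry.

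Now suppose the kit sees no mouse gastrin at all. Serum components could still shift the absorbance, and the curve would convert that background into plausible concentrations. Both genotypes would look alike, perhaps with an interval narrow enough to exclude a 50% rise. Even partial background matters: as an illustration, if gastrin supplies a fifth of the wild-type reading, doubling it raises the total by only 20%. Human standards and kit controls would pass throughout, and previous use in mice reassures us only if it demonstrated a response to mouse gastrin. A clear rise would be more persuasive, and the cross would then test causation.

I would keep the design with one precaution: before using the study samples, validate the kit on mouse sera of known status. We would compare fasted wild types with and without several days of omeprazole, alongside gastrin-null serum from the prospective supplier. Treated mice should read clearly high, and untreated mice clearly above the nulls; otherwise we need a mouse-validated assay. The kit may well pass, but I'm confident that without this check a flat result risks sending us towards growth factors wrongly.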